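Someone making artificial membranes would assume that one oil pretreatment suits them all. Yet a hexadecane and silicone mixture that seals pure lipid can leave a lipid-polymer blend leaky, possibly by disturbing its packing, so the polymer gets blamed.

Similarly, a medium used to convert fibroblasts into dopamine neurons yields few from glial progenitors, which possibly need less chemical help. With another base medium and no small-molecule cocktail, they do far better. Both candidates suffer under another's recipe.

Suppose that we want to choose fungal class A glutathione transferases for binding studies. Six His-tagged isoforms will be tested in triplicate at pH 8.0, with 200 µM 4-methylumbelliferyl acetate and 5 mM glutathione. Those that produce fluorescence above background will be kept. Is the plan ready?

Again, unlike candidates share one recipe, which penalises those it suits least.

| Case | Shared setting | Underrated candidate |
|---|---|---|
| Membranes | Oil | Polymer blend |
| Cells | Medium | Glia |
| Enzymes | Glutathione | Suppressed isoforms |

Usable enzymes could therefore be discarded. These isoforms can cleave the ester slowly without glutathione, and adding it speeds some up but makes others undetectable. Test each at 2 µM for an hour, with and without glutathione, using separate enzyme-free blanks. Count activity in either condition, and use inhibition of the glutathione-free reaction to report binding.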